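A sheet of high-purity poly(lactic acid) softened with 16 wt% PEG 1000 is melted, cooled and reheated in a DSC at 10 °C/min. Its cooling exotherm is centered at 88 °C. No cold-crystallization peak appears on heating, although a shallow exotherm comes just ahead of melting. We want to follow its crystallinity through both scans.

Each crystal form contributes heat in proportion to its mass fraction X, so

H(T) = XαΔhα(T) + Xα′Δhα′(T).

Here H is the excess specific heat over the liquid baseline, integrated from the melt, per gram of PLA actually present. With T in °C, our calibration is Δhα = 45.7 + 0.74T − 0.0011T² J/g, and Δhα′ is 24.8 J/g smaller.

One equation cannot fix two unknowns, so each scan needs its own assignment. The low peak does not establish α′, because PEG lowers the temperature at which α forms. Nor does the shallow exotherm, since the α′ converting there may have accumulated gradually during heating. Choosing α′ wrongly multiplies crystallinity by about 1.3.

For cooling, therefore, set Xα′ = 0 and take Xα as the maximum of H/Δhα. For heating, hold Xα fixed and rearrange:

Xα′ = (H − XαΔhα)/Δhα′.

Add the fractions for the total. After conversion, only α remains, and the total becomes H/Δhα.

At this composition the assignment is inferred, so test it with X-ray patterns taken after cooling and during reheating.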